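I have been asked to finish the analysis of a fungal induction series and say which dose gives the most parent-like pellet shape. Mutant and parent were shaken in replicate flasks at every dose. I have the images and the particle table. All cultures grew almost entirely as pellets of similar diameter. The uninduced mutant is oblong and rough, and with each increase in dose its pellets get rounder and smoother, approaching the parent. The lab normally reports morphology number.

Is there any reason to distrust the usual score here? It behaves roughly as (solidity/aspect ratio)^1.5, so it hides recovery when those two fall together. That can happen when a smooth, stunted mutant regains normal hyphae in patches and becomes ragged while rounding up.

These pellets start rough and become smoother as they round up. Solidity is rising while aspect ratio falls, and both changes raise the score. There is nothing to cancel. Diameter is similar throughout and there is hardly any dispersed growth, so the score is not overlooking a response in either of those. I'll use morphology number.

First, I'll do the routine check that outlines follow the pellets and that the area cutoffs remove debris and loose mycelium. Any mats counted as pellets get excluded, with the same rules for all samples.

Second, I'll calculate MN = 2√A × S / (√π × D × AR) for each pellet. A is area, D is maximum diameter, AR is aspect ratio, and S is area divided by convex hull area. With area in square millimetres and diameter in millimetres, a perfect circle scores 1.

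Third, I'll average within each flask, then calculate a mean and interval for each condition from those averages. Pellets sharing a flask are not independent replicates.

Fourth, I'll plot the score against dose for both strains, showing the individual flasks, and calculate the gap between mutant and parent at each dose, with its interval.

Fifth, I'll order the doses from smallest absolute gap to largest and compare neighbours. Where flask variation leaves two indistinguishable, I'll call them tied.

The report will contain that plot, the ranking and whatever gap remains at the best dose. The lab's normal summary answers the question.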